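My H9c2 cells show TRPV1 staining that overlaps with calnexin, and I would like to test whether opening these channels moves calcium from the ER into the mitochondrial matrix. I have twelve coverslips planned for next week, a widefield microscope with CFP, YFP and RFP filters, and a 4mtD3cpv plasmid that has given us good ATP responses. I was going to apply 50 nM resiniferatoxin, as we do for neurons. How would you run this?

A slow ER leak may lift matrix calcium only slightly above its resting value of about 0.1 µM, because SERCA keeps pumping the escaped calcium back. Such a change can be invisible to 4mtD3cpv, whose Kd is roughly 0.6 µM. Your ATP responses show only that it sees large releases. Obtain mito-R-GECO1, with a Kd reported around 0.14 µM, before using those coverslips. Sensitivity is worth more here than a ratio's protection against artifacts.

Transfect two days before imaging. Give a few coverslips an ER sensor and use them to find an effective dose, working up to 10 µM resiniferatoxin. Potency at the intracellular channel is poorly defined, and your neuronal dose may do nothing.

Mount the mito-R-GECO1 cells at room temperature in calcium-free buffer containing 1 mM EGTA, and acquire an RFP frame every 5 seconds. Once the baseline is steady, add the agonist on the stage and follow it for several minutes. Do not preincubate, because after half an hour matrix calcium can be below its starting level, suggesting the opposite answer. End with 1 µM ionomycin to show that the probe responds and the stores still hold calcium.

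For every cell, remove background and compute (F − F₀)/F₀, where F₀ is the baseline fluorescence. Compare with vehicle recordings of equal length, and state what proportion of cells responded.

Plate extra coverslips for controls. Use 100 µM ATP as a separate positive control. Pretreatment with 10 µM 5′-iodoresiniferatoxin should block most ER release, but run it alone too, as it can depress the matrix signal. Add a knockdown to address off-target effects. A flat Fura-2 trace would not mean the experiment failed.

This sensor choice rests on little evidence, and a pH contribution has not been excluded. Measure matrix pH in parallel, since a more alkaline matrix also makes R-GECO1 brighter.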